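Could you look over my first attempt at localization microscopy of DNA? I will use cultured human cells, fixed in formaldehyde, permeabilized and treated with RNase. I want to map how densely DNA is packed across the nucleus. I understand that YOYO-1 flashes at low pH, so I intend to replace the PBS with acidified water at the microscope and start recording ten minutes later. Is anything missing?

Your plan needs a much slower drop in pH. Ten minutes in water at pH 3.6 takes about 40% off the volume of fixed HeLa nuclei, so packing reads too dense. Reaching that acidity over hours distorts them much less, as judged at confocal resolution.

1. Stain with 12 nM YOYO-1 for 45–60 minutes, and wash.
2. Seal the cells in PBS containing 10% (w/v) glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Mix it fresh, because an aged batch is already acidic.
3. Leave them for three to five hours. A duplicate preparation should pass below pH 4 at around three hours.
4. Illuminate near 490 nm at 1–2 kW/cm², and record once the flashes are isolated.

Expect lower background and more localizations than direct acid gives, possibly because oxygen is removed too. For a line other than HeLa, or for absolute dimensions, compare volume and EdU focus spacing in the same nuclei before and after acidification. Prepare the sample in the morning and book the microscope for the afternoon.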